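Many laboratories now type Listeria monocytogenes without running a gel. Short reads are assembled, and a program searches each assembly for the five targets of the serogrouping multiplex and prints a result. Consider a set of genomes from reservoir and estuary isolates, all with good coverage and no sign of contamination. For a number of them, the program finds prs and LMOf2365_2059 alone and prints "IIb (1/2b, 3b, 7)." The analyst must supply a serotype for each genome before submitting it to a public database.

Assign the serotype from each genome's relatives, by clustering it with references of known serotype using core-genome multilocus sequence typing (MLST). The printed serogroup comes from the same five markers as the bench assay and inherits its weakness. Serotype 4b strains of sequence type (ST) 782 have no LMOf2365_1900, and some 1/2a strains have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and both are reported as IIb. Deeper sequencing, a second marker-search program or a bench PCR will agree with the wrong call, because the genes have been detected correctly.

Begin by storing the program's output in a profile field, apart from the serotype and the evidence for it. Mark all IIb calls as provisional. Also flag genomes carrying prs, lmo0737 and LMOf2365_2059 together. This combination occurs in pure cultures, and the characterized examples are 1/2a. With LMOf2365_1900 added, it indicates the 4b variant IVb-v1.

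Next, run the clustering and read both lineage and clone. A IIb genome lying among 1/2a references in lineage II should be assigned 1/2a, as happens with members of ST1055, ST1492 and ST1494. A lineage I placement is not enough to establish 1/2b, because ST782, part of the 4b clonal complex 2, lies there too. Seven-locus MLST provides a useful first screen.

Where placement and markers disagree, prefer the placement and inspect the locus. Flanking genes joined on one contig without the marker support true absence, whereas a contig break may be an assembly gap. Check each genome, since marker content varies within some STs, including ST912 and ST1082.

If no serotyped reference lies close, have the live culture tested with full O and H antisera, or submit it as "PCR profile IIb, serotype unconfirmed." Marker calls are right for most common clones, but no general error rate is available. Calculate a local one by dividing the IIb genomes reassigned by those independently checked.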